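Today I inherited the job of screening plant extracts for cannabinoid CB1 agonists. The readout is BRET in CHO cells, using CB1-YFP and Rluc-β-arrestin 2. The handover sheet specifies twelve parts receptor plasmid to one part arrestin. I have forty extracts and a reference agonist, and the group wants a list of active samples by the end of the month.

That ratio worries me, because CB1 has constitutive activity. If it behaves like tagged P2Y1, which I need to test, excess receptor will engage arrestin beforehand and active extracts will look empty. I'll hold arrestin low and dilute receptor DNA a thousandfold, making up the difference with empty vector. Each dilution gets vehicle, saturating reference agonist or the inverse agonist rimonabant. An elevated baseline that rimonabant lowers and agonist scarcely lifts tells me to go lower. I'll screen wherever the reference gives its strongest consistent gain over vehicle.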